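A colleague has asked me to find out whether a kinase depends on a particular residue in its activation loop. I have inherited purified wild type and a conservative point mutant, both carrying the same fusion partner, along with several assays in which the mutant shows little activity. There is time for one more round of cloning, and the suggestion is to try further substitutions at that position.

I should spend that cloning round on a second tag. Sharing a partner doesn't guarantee a fair comparison, since it may hurt or help only the mutant, and reassaying would reproduce the distortion. The precedent is limited, so I'll test it directly. I'll prepare wild type, mutant and an inactive control side by side under both tags, and strip the tag from some of each. Using matched molar amounts and linear rates, I'll subtract the control and express mutant activity relative to wild type. I'll call the residue required in vitro only if activity vanishes in every format.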